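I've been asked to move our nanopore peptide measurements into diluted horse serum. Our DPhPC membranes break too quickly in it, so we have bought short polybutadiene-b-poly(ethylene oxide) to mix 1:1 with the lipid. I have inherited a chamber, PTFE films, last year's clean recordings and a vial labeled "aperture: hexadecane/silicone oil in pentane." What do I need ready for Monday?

I need a different vial. Those clean recordings only vouch for pure DPhPC, which seals with or without silicone oil, whereas the blend reportedly leaks with it. I'll get a silicone-free chamber and film, apply 4% v/v hexadecane in pentane, and give it two minutes to dry, for controls too. Before pores or serum go in, I want bilayer-like capacitance and G = [I(V) − I(0)]/V under 0.1 nS. The evidence is narrow, so I'll also try both oils on several membranes of each composition in our buffer.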